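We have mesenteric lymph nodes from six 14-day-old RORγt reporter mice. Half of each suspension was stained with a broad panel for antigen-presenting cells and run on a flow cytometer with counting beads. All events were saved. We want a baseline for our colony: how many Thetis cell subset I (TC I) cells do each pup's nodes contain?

A cell passes a reporter gate only if its fluorescence clears background. Therefore:

Reporter-positive count = total TC I × fraction detected.

TC I make so little RORγt that this fraction is only about half here. It can shift with expression, so doubling is unreliable, and fate mapping leaves most missed cells unlabelled.

Eliminate the fraction by dropping the RORγt requirement. Gate live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ singlets. With half the sample stained:

Total TC I = gated events × (beads added ÷ beads acquired) ÷ 0.5.

Other ages and tissues need separate validation.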